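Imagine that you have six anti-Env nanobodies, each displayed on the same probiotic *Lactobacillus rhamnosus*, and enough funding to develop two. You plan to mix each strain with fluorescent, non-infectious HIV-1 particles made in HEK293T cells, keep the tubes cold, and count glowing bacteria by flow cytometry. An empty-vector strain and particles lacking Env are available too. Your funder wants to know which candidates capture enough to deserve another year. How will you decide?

Your verdict depends on what you call zero. Many of you would pick the particles without Env. But those label about three times as many empty-vector bacteria as Env-bearing particles do, and they stick to display cells about equally. Subtract them and roughly half your capture disappears, perhaps taking a good candidate with it.

So put 50 mM methyl-α-D-mannopyranoside in every binding reaction. The sticking falls about four- to sixfold, while Env-bearing particles still bind display cells. My bet is that the sugar ties up mannose-binding lectins on the bacteria, though I couldn't tell you why particles without Env are stickier. With new nanobodies, run sugar-free tubes the first time, and leave the sugar out for any that recognizes mannose.

Now, does sugar lower the background of Env-bearing particles? It does not. Your Env-deleted control now sits too low, and would oversell all six.

Run both stocks, matched by p24, on every strain, and stain for display separately. Score each candidate with Env-bearing particles, as display minus empty vector, and choose your two from those scores.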